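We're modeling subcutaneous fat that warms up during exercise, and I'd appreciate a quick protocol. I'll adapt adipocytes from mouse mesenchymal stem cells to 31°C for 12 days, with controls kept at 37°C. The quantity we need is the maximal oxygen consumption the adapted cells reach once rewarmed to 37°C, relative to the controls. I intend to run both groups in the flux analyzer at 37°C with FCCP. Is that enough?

A hasty write-up could turn equal maxima into "cool adaptation leaves capacity unchanged," which goes beyond your measurement. That general claim needs both groups tested at 31°C too, because adapted cells have a higher maximum there that disappears at 37°C. You, however, are asking what they can do after rewarming, so 37°C is exactly the condition of interest, and matching maxima would be a valid answer. Go ahead with your single temperature. Titrate FCCP as usual, subtract the rotenone and antimycin residual, and report the result as maximal respiration at 37°C.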